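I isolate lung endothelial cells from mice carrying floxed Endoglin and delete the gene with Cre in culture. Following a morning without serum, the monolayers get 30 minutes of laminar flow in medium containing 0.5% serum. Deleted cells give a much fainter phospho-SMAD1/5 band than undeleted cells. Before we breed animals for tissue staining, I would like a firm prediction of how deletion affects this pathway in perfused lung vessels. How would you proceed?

Lung vessels see blood and flow continuously, so base your prediction on well-fed cells that have adapted to shear. Undiluted serum holds about 0.5–15 ng/mL BMP9, leaving only 2.5–75 pg/mL at your dilution. ALK1 needs around 50 pg/mL for half-maximal activity, so your faint band may reflect poor capture of a scarce ligand.

Grow both genotypes to confluence in complete medium with 20% serum and leave them in it throughout. Run static, low-shear and high-shear groups, increasing flow stepwise for the long high-shear runs. Collect one set after 30 minutes and another after 24 hours, and compare genotypes within each group. Alongside these, repeat your short 0.5% assay with and without added BMP9.

In HUVECs given 20% serum, losing Endoglin leaves the early response apparently intact and elevates pSMAD1/5 a day later. That evidence is modest and may not transfer to mouse lung. If you see an excess, test its ligand dependence using medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. Predict weaker tissue staining only if the loss persists in rich medium.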